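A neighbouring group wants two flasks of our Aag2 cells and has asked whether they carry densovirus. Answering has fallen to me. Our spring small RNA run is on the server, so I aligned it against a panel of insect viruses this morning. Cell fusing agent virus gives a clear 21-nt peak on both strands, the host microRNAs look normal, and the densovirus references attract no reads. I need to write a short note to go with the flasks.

It is tempting to argue that a library which caught one virus would have caught another. But it shows only what these cells process. Densovirus can persist with essentially no small RNA trace in one stock while leaving a strong trace in another of the same line. That rests on limited evidence from Anopheles cells, so the way to find out about ours is to assay them.

I will take total RNA from the parent flask and leave one aliquot untreated, digest one with DNase and digest one with RNase. After random-primed reverse transcription, I will amplify two separate densoviral segments and a host ribosomal protein transcript. Positive, water and enzyme-omitted controls go alongside. Bands that withstand DNase and need reverse transcriptase mean transcripts, and bands that withstand RNase mean DNA. If only one segment amplifies, I will try others in case it is an integrated fragment.

Today's note will report the other virus and say, "Densovirus status is undetermined, with RT-PCR pending." Only a negative with working controls lets me write "not detected."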